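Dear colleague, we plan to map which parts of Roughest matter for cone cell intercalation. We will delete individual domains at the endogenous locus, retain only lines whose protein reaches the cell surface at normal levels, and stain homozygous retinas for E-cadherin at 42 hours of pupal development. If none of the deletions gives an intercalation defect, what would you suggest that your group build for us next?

One would ordinarily suspect that extra protein was making up for weaker activity, but your selection for normal surface levels covers that. What remains is that each animal carries one version in all its cells. A process that compares adjacent contacts can be blind to a change that they all share. This is probably why cone cells intercalate even in homozygous roughest mutants. Larger deletions could look just as normal, and you would label important domains unnecessary.

Roughest's influence emerges when particular cells lose it, so we would put your existing deletions on FRT19A and make small, marked clones, with an established roughest mutant as a positive control. Genotype all four cone cells and both primary pigment cells, and tally each arrangement separately. If a deletion behaves like that mutant, expect most failures where both pigment cells are mutant, fewer with mutant polar and equatorial cells, and few with one mutant anterior or posterior cell. Judge each domain within those classes, against neighboring wild-type ommatidia and its own homozygote.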